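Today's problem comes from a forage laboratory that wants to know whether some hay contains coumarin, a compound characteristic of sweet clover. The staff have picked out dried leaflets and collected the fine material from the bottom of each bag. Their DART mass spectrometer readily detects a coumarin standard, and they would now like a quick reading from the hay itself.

You can guess that the dust would blow into the inlet. However, a leaflet held in forceps can scorch and shed there too, contaminating later readings. Give both the same protection. Fold a filter-paper disc in half twice, put 10 mg of leaflet or 20 mg of dust in the cone's tip, and clamp it shut. Fix that tip on the gas axis, keeping the holder out of the stream. Coumarin passes through the paper, often with some loss of signal, while the hay stays inside. Check for carryover with an empty cone.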